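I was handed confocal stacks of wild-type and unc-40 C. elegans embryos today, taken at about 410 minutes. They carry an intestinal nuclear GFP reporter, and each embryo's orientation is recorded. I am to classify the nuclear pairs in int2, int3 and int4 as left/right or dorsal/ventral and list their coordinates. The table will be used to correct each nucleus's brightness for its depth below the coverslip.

Do I need anything beyond the nuclear channel? I would if these calls were meant to show whether the rings had rotated. Nuclei can lie dorsal and ventral while their cells remain left and right, so they hide much of the rotation defect in unc-40. That question requires labelled membranes, with both cell boundaries scored against the midlines.

But this table is for a brightness correction. The light comes from the nucleus, and its path through the embryo depends on where that nucleus sits. A dorsal nucleus lies at its measured depth whether or not the cell around it has turned. I am inferring nothing about the cells, so the stacks already contain what I need.

I will orient each embryo, identify the three pairs and mark the centre of each nucleus. Then I will record the coordinates, the arrangement of each pair and the distance from the coverslip, treating both genotypes alike. I will head the column "nuclear position" and pass the table on for the correction.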